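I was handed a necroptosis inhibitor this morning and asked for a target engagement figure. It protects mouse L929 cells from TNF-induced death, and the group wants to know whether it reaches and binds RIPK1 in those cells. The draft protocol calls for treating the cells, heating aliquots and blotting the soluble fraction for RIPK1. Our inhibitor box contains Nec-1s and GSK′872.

Most people would run this cellular thermal shift assay with Nec-1s as the reference, and here that is right. I would need purified protein if the question concerned RIPK3, because GSK′872 binds that kinase without detectably moving its cellular melting curve. My target is RIPK1, however, and Nec-1s does stabilize it in mouse cells.

I will treat with 20 µM compound for one hour, alongside vehicle and Nec-1s, then heat for three minutes across 44–52 °C. With the control responding, I will read reproducible stabilization as engagement.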